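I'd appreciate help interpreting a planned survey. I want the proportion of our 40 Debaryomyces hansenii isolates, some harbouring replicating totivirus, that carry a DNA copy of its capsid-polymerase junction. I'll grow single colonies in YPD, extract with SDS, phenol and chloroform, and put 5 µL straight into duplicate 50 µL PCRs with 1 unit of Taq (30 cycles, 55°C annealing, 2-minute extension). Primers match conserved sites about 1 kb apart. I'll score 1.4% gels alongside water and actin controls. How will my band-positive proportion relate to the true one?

My first thought is that phenol extraction recovers RNA as well as DNA, so infected isolates will contribute plenty of viral double-stranded RNA containing both primer sites. Could that give a band? Totiviruses have no DNA stage, so Taq would have to copy the RNA itself. It has weak reverse transcriptase activity, but that is mainly seen on short targets or under favourable conditions such as added manganese. Here the duplex would have to melt, stay apart and be copied for a full kilobase in ordinary magnesium buffer, efficiently enough to show after 30 cycles. That is very unlikely. The viral genome itself runs at roughly 4.5–5 kb, so I wouldn't mistake it for my product.

Inhibition is the more practical risk, because extract makes up a tenth of each reaction. Residual phenol or roughly 0.01% SDS can suppress Taq, so I want a clean final chloroform extraction and, if needed, an ethanol precipitation. Serious carryover would also eliminate the actin band, especially with an amplicon of similar length. I would then clean up or dilute that sample and repeat it before scoring.

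An old DNA copy could also have lost a primer site. Conserved sites and 55°C annealing make occasional mismatches tolerable, so I'd expect few misses, although truncated or highly diverged copies lie outside what this assay can see.

I expect my band-positive proportion, among actin-positive extracts with clean water controls, to closely match the true proportion of these 40 isolates carrying the junction as DNA. Replicating virus should not inflate it, and any small error is more likely to be an undercount. Sequencing representative bands will confirm their identity, while showing chromosomal integration would require flanking sequence.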